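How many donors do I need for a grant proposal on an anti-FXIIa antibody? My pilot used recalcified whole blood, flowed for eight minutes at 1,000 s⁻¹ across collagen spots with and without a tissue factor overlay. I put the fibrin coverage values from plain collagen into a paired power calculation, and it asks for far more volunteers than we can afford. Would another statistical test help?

Fibrin formation on immobilised tissue factor can still depend partly on FXIIa at arterial shear, whereas plain collagen makes little fibrin to inhibit within eight minutes. You may therefore be powering for your smaller effect.

Make collagen plus tissue factor the primary endpoint. Subtract antibody coverage from vehicle coverage there for each donor, then recalculate the sample size using the mean and standard deviation of those differences. Findings vary between labs, so before fixing the budget, verify that the reference FXIIa blocker, corn trypsin inhibitor, reduces fibrin on your overlaid spots.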